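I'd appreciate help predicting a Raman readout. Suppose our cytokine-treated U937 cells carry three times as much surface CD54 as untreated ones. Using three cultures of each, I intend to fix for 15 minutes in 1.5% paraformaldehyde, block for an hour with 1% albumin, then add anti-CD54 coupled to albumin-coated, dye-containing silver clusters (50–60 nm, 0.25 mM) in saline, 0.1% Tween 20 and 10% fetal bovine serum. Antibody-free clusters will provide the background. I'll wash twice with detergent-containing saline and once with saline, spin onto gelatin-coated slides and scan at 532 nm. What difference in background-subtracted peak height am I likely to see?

Peak height, averaged over enough cells, tracks the number of clusters bound. CD54 is on the cell surface, so the particles can reach it without permeabilisation, and brief fixation in 1.5% paraformaldehyde should affect its epitope similarly in both groups.

The thing to weigh is whether clusters could stick to fixed cells regardless of CD54. To distort your result, that binding would have to be substantial relative to the specific signal and also escape your background subtraction. For example, a leftover signal equal to the untreated cells' true signal would turn 3:1 into 4:2. Your protocol makes that much unlikely. The albumin coat and block cover sticky surfaces, serum and Tween compete with weak adsorption, and three washes remove loosely held particles. Antibody-free clusters then measure the particle sticking that remains, provided each group has its own background subtracted. They do not capture binding through the antibody itself, such as to U937 Fc receptors, but after fixation and blocking I would expect this to be small beside the signal from an abundant antigen like CD54.

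You should therefore see a background-subtracted peak roughly three times as high in treated cells as in untreated cells, at the same Raman shift. The measured ratio may fall a little short of three, but the increase should be clear across your three cultures.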